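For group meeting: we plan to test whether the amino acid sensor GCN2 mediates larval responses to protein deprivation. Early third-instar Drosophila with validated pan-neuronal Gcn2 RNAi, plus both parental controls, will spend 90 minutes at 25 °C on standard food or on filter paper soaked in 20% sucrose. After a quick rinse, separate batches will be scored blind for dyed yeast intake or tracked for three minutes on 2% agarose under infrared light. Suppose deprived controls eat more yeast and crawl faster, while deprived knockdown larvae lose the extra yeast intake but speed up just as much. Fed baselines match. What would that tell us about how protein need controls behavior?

The tempting reading is that protein need splits into two pathways, with neuronal GCN2 driving appetite and another sensor driving locomotion. We should first ask whether the knockdown larvae are simply too feeble to eat more. Their matching fed baselines and intact acceleration argue against general sickness, and the two parental controls cover insertion effects. Residual GCN2 might suffice for one behavior but not the other, which limits us to saying that speed is insensitive to this knockdown. Early wandering could also alter feeding and movement, but our larvae are too young for that, and it would hardly increase yeast intake.

The harder question is whether the faster crawling reflects protein need at all. Our deprived larvae lose protein, but they also leave a soft medium they can burrow into and spend 90 minutes on paper wet with nearly 0.6 molar sucrose. That solution is more concentrated than their hemolymph, so they may be losing water as well as experiencing an unfamiliar surface and a large sugar load. Any of these could alter crawling over the next three minutes, and a quick rinse would not reset them. Such a response would appear equally in every genotype, exactly as we have supposed. The parental controls cannot separate these causes because they undergo the same transfer.

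Yeast intake shares that treatment, but extra consumption of a protein source, lost when an amino acid sensor is depleted, has a much more direct connection to protein. Nothing comparable ties speed to it.

We would therefore conclude, with reasonable confidence, that neuronal GCN2 is needed for the extra feeding, while leaving the cause of the acceleration open. Before proposing a second protein pathway, we should compare larvae on sucrose paper with and without amino acids, matched for osmolarity and pH. If amino acids prevent the acceleration in controls and knockdowns alike, that proposal gains real support. If both groups still speed up, the holding conditions are the likelier cause.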